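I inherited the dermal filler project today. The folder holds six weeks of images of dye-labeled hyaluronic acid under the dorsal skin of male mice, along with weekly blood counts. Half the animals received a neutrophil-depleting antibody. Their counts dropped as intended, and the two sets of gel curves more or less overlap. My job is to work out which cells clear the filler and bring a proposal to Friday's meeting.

I should propose disabling the oxidative burst, then separately ablating the cells and following their return, before anyone rules out neutrophils. Overlapping curves tempt me to credit another lineage, but that assumes breakdown slows in proportion to cell number. If a trickle of fresh neutrophils makes enough oxidant, I could remove nine in ten from the filler and see almost nothing change.

First I'll rescale each implant to its early signal and extract the half-life and any opening plateau. Then I need to know what actually reached the filler, which blood cannot tell me. I'll take explants early and around the control half-life, stain for intracellular Ly6G, and calculate treated counts divided by control counts. Even a small remainder could be enough. Any clodronate group needs its own explant counts, because losing blood monocytes need not mean losing implant macrophages.

Most of the budget belongs to the next two experiments. I'll compare gp91phox-deficient males with normal males on the same background. Here even the phagocytes that reach the filler lack the burst, so degradation should largely stall if it depends on those oxidants.

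I'll also follow filler in irradiated mice given a stem cell transplant. I should allow for a plateau of a few weeks, sampling within it and just as the signal turns downward. Do neutrophils appear at that turn? Alongside this I'll run oxidized alginate, which hydrolyzes and should disappear equally fast with or without irradiation.

A block in the mutants, plus breakdown resuming as neutrophils return, would support a key role for functional neutrophils. It wouldn't exclude macrophages, since neither manipulation is confined to one lineage. For that specificity I'd need a neutrophil-restricted deletion or rescue with normal neutrophils. The evidence behind this reasoning is narrow, so I must test it on our formulation.

Friday's slide will say that depleting circulating neutrophils made no appreciable difference and their role remains open.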